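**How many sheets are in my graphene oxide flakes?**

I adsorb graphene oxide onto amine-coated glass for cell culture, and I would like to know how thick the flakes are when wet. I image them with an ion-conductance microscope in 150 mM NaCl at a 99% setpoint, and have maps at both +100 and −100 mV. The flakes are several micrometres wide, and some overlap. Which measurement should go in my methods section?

**Best answer**

Use the overlaps. Measure from the top of one flake to the top of another lying flat across it, which gives the upper flake's thickness.

Your flakes are negative and the coating is probably positive, so the pipette hovers at different distances above them, even in this much salt. That mismatch can exceed a sheet's thickness. The mean of your two maps retains an error, because the hovering distance is greatest near neutrality and shrinks with charge of either sign. Flipping the voltage only roughly mirrors this dependence.

Level and align the maps, then calculate Δh = h(−100) − h(+100). The flake-on-flake step should disappear. If it persists, the flakes probably differ in charge and that step is biased too. Between flake and glass, 5.8 times Δh in nm estimates the charge contrast in mC/m².

For isolated flakes, use atomic force microscopy (AFM) in liquid at about 100 pN, or simulate both standoffs and subtract their difference. Support for this approach comes from a few lipids on mica, so check some flakes by AFM.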